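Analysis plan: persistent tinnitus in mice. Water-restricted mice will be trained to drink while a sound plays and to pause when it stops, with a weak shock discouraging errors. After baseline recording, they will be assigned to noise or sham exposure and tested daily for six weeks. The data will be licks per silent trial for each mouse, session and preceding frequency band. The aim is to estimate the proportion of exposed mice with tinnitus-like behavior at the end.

The natural first choice is to switch off the shock and count mice that exceed a baseline cutoff. That assumes unexposed animals would stay below it. In rats given shock-free sessions at least a week apart, they do not, so the cutoff yields false positives. That finding rests on few animals and could reflect lack of either shock or practice.

We will therefore retain the final training schedule: each animal's lowest effective current, on no more than half of silent licks, capped at ten shocks per session. In adult male rats tested daily this way, shams stay suppressed and many exposed animals keep licking for weeks. This is not established in mice, so trained shams will share the schedule and test days as our check.

We will set the cutoff from four baseline sessions, exclude lick-free runs beginning with a sound trial, and classify once scores stabilize. Positives will be reported as tinnitus-like, since the percept is unconfirmed.

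If shams remain within the cutoff, a mouse consistently above it in any band will count as positive. If they do not, it must exceed the range of shams tested at the same time.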